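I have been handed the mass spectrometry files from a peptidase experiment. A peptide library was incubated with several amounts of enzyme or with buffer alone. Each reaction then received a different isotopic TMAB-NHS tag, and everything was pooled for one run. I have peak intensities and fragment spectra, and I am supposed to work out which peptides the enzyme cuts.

Before I call a smaller peak cleavage, I need to consider the tags. Their impurities can iodinate Tyr and His or cyanylate Cys, and separately prepared reagents can deplete a peptide unequally without any enzyme. I will search for iodination (+125.897 and +251.793 Da) and cyanylation (+24.995 Da). Whatever turns up, I will exclude every peptide containing those residues before calculating 1 − enzyme/control. That includes unmodified forms, since they are what gets depleted. I could reconsider if identical untreated aliquots, labeled with each tag, gave equal channels and negligible side products.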